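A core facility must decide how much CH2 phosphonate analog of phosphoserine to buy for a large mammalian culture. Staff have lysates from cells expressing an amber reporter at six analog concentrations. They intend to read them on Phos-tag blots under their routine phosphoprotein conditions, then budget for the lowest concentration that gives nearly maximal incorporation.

Each lysate contains reporter with and without analog. If signal tracks amount, incorporation equals U / (U + L), where U is the analog band and L is the remainder.

Contrary to pKa reasoning, U can lie far above both phosphoserine and serine. Running until those separate can diffuse U into background, distorting the dose curve. Staff should therefore stop earlier, let both merge into L, and measure the high band. Standards should confirm its position, since supporting evidence is sparse. The lowest concentration giving a nearly maximal fraction, multiplied by culture volume, sets the order.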